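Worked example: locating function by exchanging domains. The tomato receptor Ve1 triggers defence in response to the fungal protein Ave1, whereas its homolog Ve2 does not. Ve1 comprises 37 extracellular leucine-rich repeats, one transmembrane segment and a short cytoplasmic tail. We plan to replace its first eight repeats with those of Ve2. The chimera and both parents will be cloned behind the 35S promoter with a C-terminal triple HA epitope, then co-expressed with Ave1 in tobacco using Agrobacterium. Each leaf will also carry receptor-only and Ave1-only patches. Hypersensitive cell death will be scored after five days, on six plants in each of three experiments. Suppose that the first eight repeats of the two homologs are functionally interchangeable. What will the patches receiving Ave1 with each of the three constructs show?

Let's check what each component might do besides its job. The triple HA tag adds roughly thirty residues to a short tail, so we might worry that it obstructs signalling. To change our answer, though, it would have to nearly abolish the activity of a strongly expressed receptor. It is small and flexible, sits across the membrane from the repeats, and Ve1 signals through partner kinases rather than a catalytic domain in its tail. Serious interference is unlikely, and the identically tagged Ve1 parent would reveal it.

Next we have Agrobacterium, infiltration damage and 35S overexpression, any of which might stress the leaf. At ordinary inoculum densities we expect at most mild yellowing or a syringe mark, quite different from confluent collapse. The receptor-only and Ave1-only patches share those treatments and would also expose an autoactive chimera.

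Finally, could the junction spoil folding? We are exchanging corresponding repeats between close homologs, and we have supposed them functionally interchangeable. Whatever makes Ve2 inactive must then lie outside those eight repeats, and the chimera has Ve1 sequence everywhere else.

At five days, we therefore expect hypersensitive necrosis with Ve1 plus Ave1, comparable necrosis with the chimera plus Ave1, and no hypersensitive response with Ve2 plus Ave1. The receptor-only and Ave1-only patches should stay alive.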